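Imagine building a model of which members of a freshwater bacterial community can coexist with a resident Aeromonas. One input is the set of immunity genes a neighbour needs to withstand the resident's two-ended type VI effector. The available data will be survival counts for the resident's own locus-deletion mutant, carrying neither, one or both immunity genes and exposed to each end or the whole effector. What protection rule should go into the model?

A rule copied straight from those counts could say that one gene suffices, and so predict survival for neighbours that need two.

Consider how a count arises. Prey numbers fall only if a domain is active, enough of it arrives, the prey is susceptible, and matching immunity is absent. Deleting immunity secures only the last condition. An unchanged count therefore cannot single out inactivity. One secreted, active Aeromonas domain does spare unprotected kin. Whether they resist it or receive less is unknown.

The procedure follows from taking those conditions in turn.

First, vary immunity. Challenge the four kin strains with attackers lacking the chromosomal effector and expressing the whole protein or either end with its secretion domain. Include empty-vector and secretion-deficient attackers. Use a 4:1 excess of attackers for four hours on LB agar at 30 °C with 0.05% arabinose. Protection from a truncation by only one gene defines a pair, and two pairs complete the map.

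Second, for an end that spares kin, separate activity from delivery. Confirm secretion, then express the domain inside another species, directing wall enzymes to the periplasm and using the secretion domain alone for comparison. Toxicity establishes activity only. Without toxicity, check expression and leave activity undecided.

Third, remove competing causes of death, since other effectors would mask this one in foreign prey. Identify them from wild-type versus secretion-deficient secretomes, as the genome may not reveal them all. Delete them, preserving immunity and structural genes. Killing should vanish, then return with the full effector.

Finally, combine the susceptible species, this attacker and stronger induction (0.1% arabinose works), and map again. Prey vulnerable to both ends should require both genes. Compare species under identical attacker and induction conditions before modelling a difference as a prey trait.

Enter the requirements measured for each tested species, and leave those of untested neighbours as unknown.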